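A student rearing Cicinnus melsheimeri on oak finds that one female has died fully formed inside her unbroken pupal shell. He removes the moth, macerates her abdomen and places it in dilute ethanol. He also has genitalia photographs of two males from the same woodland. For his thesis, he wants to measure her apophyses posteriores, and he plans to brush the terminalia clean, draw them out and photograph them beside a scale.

**1. When can this order of work destroy evidence?**

It can do so when a female may have mated. Her terminal pouches may then hold loose setae, apparently a male's, which extension can dislodge. Such specimens need photographs while still retracted.

**2. Does that risk apply here?**

It does not. She never left her pupal shell, so she cannot have received setae from a mate.

**3. How should he proceed?**

He should clean, extend and photograph as planned, keeping the apophyses level so that he can measure their full length.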